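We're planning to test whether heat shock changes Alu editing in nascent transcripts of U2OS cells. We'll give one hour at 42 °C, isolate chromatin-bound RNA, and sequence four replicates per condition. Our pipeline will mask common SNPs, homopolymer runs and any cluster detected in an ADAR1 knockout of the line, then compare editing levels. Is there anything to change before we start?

One of those masks equates losing a gene with losing an activity. If the cell has another means of doing the job, the mutant's output is still real. Bacteria deprived of their receptor for the iron carrier transferrin, for instance, can go on growing on it, probably because a different transporter picks up iron that it sheds.

For you, the other means is ADAR2. Your mask could hide many true clusters, together with any response to heat, and you'd mistake a result about the most ADAR1-dependent subset for one about all editing.

ADAR1 knockouts can retain nearly half of their clustered Alu editing, much of it in the introns you are enriching. This isn't seen consistently across labs, so test your line first. Sequence chromatin RNA from the single knockout and an ADAR1/ADAR2 double knockout alongside wild type, at both temperatures. Mask clusters essentially unchanged in the double, analyse those reduced by at least 85%, and flag the others as ambiguous. Let the single knockout tell you only which clusters rely on ADAR1.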